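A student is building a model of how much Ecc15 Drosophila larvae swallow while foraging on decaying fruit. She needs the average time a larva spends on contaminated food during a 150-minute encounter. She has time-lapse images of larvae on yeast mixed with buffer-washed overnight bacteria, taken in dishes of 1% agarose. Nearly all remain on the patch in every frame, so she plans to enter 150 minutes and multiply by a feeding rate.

Question 1. Why might that input overstate exposure?

Answer. Agarose can remove the reason to leave. Stationary-phase Ecc15 apparently needs fresh nutrients to produce aversive cues, and yeast paste alone does not suffice. On nutrient agar, most larvae abandon heavily contaminated food within her time window. Her model would inherit a residence time set by her choice of dish.

Question 2. What should she measure before running the model?

Answer. She should rest 100 µL patches on LB agar for 30 minutes at room temperature, add at least 40 rinsed second-instar larvae, and image them in darkness for 150 minutes, with agarose alongside. She needs triplicate plates in three independent experiments. Larvae should stay on LB controls carrying clean yeast, heat-killed Ecc15 or harmless E. coli at matched density.

Question 3. How does she obtain the new input?

Answer. Mean residence time is the area under the curve of fraction on food against time. She averages each pair of consecutive fractions, multiplies by the interval, and sums. Because the value depends on substrate and dose, she should check it on fruit before applying it there.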